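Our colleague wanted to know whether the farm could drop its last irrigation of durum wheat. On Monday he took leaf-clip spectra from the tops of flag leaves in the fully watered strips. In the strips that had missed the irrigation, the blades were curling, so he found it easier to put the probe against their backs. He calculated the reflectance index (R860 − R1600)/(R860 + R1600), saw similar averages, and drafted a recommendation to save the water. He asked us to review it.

The recommendation is not yet supported, because the leaf face changed along with the irrigation. The back, or lower face, of a wheat flag leaf is typically brighter in the near infrared and darker near 1600 nm. Each shift pushes his index toward "wet," so the drier strips had an optical advantage that could have hidden a real deficit.

That advantage does not show extra water. At 1400 and 1900 nm, where water dominates, it is the top that reflects less. Absorption at 1600 nm is moderate enough for tissue structure and dry matter to interfere, and they probably explain the gap.

We ask him to do the following:

1. Rescan both faces of the same leaves in all strips, storing the faces separately.
2. Subtract top from back, average by treatment, and graph the result across wavelengths. The values at an index's bands predict which way it will be pushed.
3. Analyze each index for face, irrigation and their interaction, allowing for leaves within strips and paired scans within leaves. He should not borrow a correction from the watered strips, since the near-infrared gap may fade under drought while the shortwave gap remains.
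4. Compare tops with tops for his index. He should also fit the PROSPECT leaf model for equivalent water thickness, which has no demonstrated face bias. He can try this on Monday's files today.
5. Match the face to any follow-up. Tops tend to agree better with canopy indices. Backs may predict yield better, although canopy spectra are preferable for that.
6. Measure (fresh mass − dry mass)/area on some leaves from each treatment, since these optical patterns have had little independent checking.

Only then can he say whether the leaves stayed equally hydrated. He should also see the harvest weights before advising the farm.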